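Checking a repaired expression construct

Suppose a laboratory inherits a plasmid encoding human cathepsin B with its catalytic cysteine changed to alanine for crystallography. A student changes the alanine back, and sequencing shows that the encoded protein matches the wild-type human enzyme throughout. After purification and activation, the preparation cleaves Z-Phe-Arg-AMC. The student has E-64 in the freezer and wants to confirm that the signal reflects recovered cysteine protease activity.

Such fluorescence arises when a protease releases AMC, and E-64 normally stops cysteine cathepsins from doing so. That test can mislead when cysteine is restored to a naturally inactive paralog, whose other substitutions may impair inhibitor binding. This protein, however, is ordinary wild-type cathepsin B, so the standard test applies.

Preincubate aliquots for fifteen minutes with 10 µM E-64 or vehicle. Divide the inhibited initial slope by the vehicle slope, subtracting the blank from both. Expect nearly complete inhibition, and treat substantial remaining activity as a sign of contamination or faulty inhibitor.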